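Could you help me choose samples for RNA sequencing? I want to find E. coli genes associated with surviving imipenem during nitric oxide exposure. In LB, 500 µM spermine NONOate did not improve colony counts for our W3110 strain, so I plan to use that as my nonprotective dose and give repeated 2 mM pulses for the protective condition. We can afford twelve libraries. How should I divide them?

Establish your conditions before buying libraries. Your "nonprotective" dose may protect well in another medium. Cells in LB apparently retain enough proton motive force under NO to be killed, and heavy pulsing risks bactericidal NO, which can enhance killing.

First, test 500 µM on exponential cultures in LB and minimal salts with 0.4% glucose, matching density and aeration. Include untreated, donor, imipenem and combined samples. Calculate protection as log10(combined survival / imipenem survival), with survival being final over initial CFU. Check that imipenem kills well in both.

Second, run about 50 µM CCCP with and without imipenem as a positive control. Neither it nor the donor should kill alone.

Third, measure potential after 15 minutes of NO with 1 µM DiSC3(5), supplying amino acids or glucose to match, alongside untreated and depolarized references.

If glucose gives greater depolarization and protection, sequence both media with and without donor, in triplicate. Record growth, because arrest could also explain survival and expression changes. If only CCCP protects, investigate dose, donor decay and detoxification before sequencing.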